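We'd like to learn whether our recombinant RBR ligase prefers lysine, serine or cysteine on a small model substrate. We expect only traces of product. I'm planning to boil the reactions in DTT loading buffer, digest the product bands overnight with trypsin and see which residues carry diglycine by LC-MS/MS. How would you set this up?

Stop the reactions in room-temperature SDS without thiols. DTT cleaves cysteine-linked ubiquitin, while heat and long, mildly alkaline digestion deplete serine esters, so your plan could falsely favour lysine. Process charged UbcH5c and its C85S mutant alongside, since both linkages are identifiable from abundant E2 even after boiling and in-gel digestion. If those standards fail, fix the preparation. If only your product lacks sites, loss is still possible. Before assigning a preference, check whether Arg-C Ultra and Lys-C, for three hours at pH 5 and 37 °C, reveal them.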